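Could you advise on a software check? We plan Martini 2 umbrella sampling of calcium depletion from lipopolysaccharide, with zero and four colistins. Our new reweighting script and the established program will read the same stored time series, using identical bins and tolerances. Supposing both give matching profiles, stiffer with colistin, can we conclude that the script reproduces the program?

Yes, for these inputs, and here is why. Forcing a component out of a packed layer can change its physical state, so that profiles compare a solid with a fluid. In Martini 2, calcium depletion can freeze the headgroup sugars, ions and water, and colistin brings this on sooner, possibly reversing its apparent effect. A claim about binding would therefore need density maps and phosphate fluctuations for every window.

Your windows may well freeze too. But to mislead you, freezing must differ between the things compared, and your two programs receive exactly the same numbers. Overlay the profiles with a common zero, confirm that they agree within numerical tolerance, and report that the script passes.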